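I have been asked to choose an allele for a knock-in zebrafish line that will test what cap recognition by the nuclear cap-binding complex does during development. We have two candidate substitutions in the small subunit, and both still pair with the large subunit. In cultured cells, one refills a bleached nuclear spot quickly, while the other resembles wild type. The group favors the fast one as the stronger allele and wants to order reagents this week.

I cannot rank these alleles by speed. The fast dimer may have lost a protein contact with slow transcription or processing machinery, and the fish would inherit that confound. I will purify each complex through the large subunit and compare endogenous partners per dimer against wild type across replicates, using RNase to distinguish RNA bridges. I will also measure cap binding and cap-dependent processing, since the normally moving variant could be either active or cleanly inactive. I will choose whichever loses cap recognition while keeping its protein contacts, even if its mobility is unchanged.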